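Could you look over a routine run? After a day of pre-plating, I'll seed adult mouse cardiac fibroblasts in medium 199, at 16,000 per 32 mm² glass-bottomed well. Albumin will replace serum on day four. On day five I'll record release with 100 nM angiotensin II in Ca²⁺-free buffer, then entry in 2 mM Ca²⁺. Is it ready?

Whenever cells wait several days for an experiment, I look at their living conditions, because the effects can survive the switch to recording buffer. With these fibroblasts, trouble comes from days with few neighbours. They turn myofibroblast-like, release less Ca²⁺ and may show no entry, so a normal pathway looks absent. That is why people using large coverslips seed them in a tiny drop.

Your plan has no such stretch of sparse growth. Dividing 16,000 by 32 gives 500 cells/mm², comfortably above the working target of about 300. Seed the wells normally, with the number you've chosen, and run it as written.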